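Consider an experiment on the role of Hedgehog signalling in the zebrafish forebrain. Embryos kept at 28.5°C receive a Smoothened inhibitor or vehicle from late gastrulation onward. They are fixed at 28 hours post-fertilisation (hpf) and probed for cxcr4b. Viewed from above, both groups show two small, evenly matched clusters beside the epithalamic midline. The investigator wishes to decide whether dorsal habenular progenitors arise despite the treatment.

Symmetry at 28 hpf points to the pineal, whose projection neurons also express cxcr4b. Any habenular signal this young normally amounts to a few left-sided cells. The paired clusters can therefore survive a treatment that abolishes habenular progenitors, and they leave the question open. To settle it, stain at about 36 hpf, delimit the pineal anatomically in confocal sections counterstained for HuC/D and nuclei, and assess each neighbouring habenula separately. Essentially all stage-matched controls should be positive. Verify the outcome with brn3a at 48 hpf, disregarding tectal labelling.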